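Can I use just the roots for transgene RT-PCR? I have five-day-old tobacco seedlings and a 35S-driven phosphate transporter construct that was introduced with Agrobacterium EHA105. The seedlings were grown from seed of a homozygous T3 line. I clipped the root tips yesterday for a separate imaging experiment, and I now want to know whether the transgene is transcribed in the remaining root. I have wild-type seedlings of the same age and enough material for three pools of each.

Yes, harvest the roots as planned. Tissue choice becomes a trap when seedlings are exposed directly to Agrobacterium and assayed for transient expression, since only some cells receive the DNA. Young ice plant treated with EHA105, for instance, expresses mainly in cotyledons even when the root was the part wounded, so cotyledons are what one collects.

Your plants grew from seed of a homozygous T3 line. They inherited the insert, so root cells carry it just as the other organs do. Neither the original strain nor yesterday's clipping affects its distribution, and 35S is normally active in tobacco roots. You have no need to map delivery or switch organs.

Cut off the roots, rinse away any agar, blot them and freeze them immediately. Extract RNA within the column's capacity and treat it with DNase. Amplify the transgene and a plant reference transcript, including wild-type roots, no-RT reactions and a plasmid control. A band of the right size in the transgenic cDNA, absent from the wild-type and no-RT lanes, shows transcription in roots.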